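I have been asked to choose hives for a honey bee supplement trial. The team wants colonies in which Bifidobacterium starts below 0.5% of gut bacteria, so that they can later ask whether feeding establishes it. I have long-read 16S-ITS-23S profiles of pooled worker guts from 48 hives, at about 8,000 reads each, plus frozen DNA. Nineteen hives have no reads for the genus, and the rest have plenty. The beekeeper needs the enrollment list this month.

I should screen the frozen DNA with different primers before enrolling any hive. Long-read profiles can show nothing for a genus holding a tenth or more of the community, even when other samples in the run are positive. If that happened here, we would enroll colonized hives and might later credit the supplement with bacteria they already had.

The tempting calculation is 3/8,000, or about 0.04%, comfortably under our cutoff. However, the 95% limit is approximately 3/(8,000 × r), where r describes how well the resident strains are recovered relative to everything else. Since r could be close to zero, padding the answer will not rescue it.

First, I will send a mock community with bee Bifidobacterium isolates through the complete workflow and look for every member. Reports of dropout are sparse and inconsistent, so I need to see how our setup behaves. Even a perfect result will not vouch for other strains in the apiary.

Second, I will classify reads as they stood before length filtering and denoising, then inspect unassigned variants and related genera. This could expose a software loss, but not DNA that never amplified.

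Third comes the deciding measurement, which is Bifidobacterium qPCR and total bacterial qPCR on the same extracts, with known positives and extraction blanks.

Fourth, I will relabel signals clearly above the blanks as sequencing false negatives and judge those hives by their qPCR proportion. A qPCR-negative hive qualifies only if the validated detection limit is below 0.5% of its 16S copies.

Fifth, any hive I cannot retest stays off the list, recorded as "not detected in about 8,000 long reads; abundance unknown because this method can miss common taxa."

For now, 29 of 48 is a minimum prevalence. During the trial, qPCR will measure establishment, while long reads can track whichever variants they do recover.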